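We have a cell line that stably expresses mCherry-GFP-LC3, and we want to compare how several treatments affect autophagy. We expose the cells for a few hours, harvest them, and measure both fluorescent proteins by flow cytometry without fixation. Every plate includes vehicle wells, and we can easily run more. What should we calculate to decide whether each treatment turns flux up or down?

Give each colour its own score. Acid quenches GFP, but lysosomes also destroy mCherry, sometimes nearly as much within six hours, leaving their ratio almost flat despite active flux.

Repeat every treatment alongside a line carrying mCherry-GFP without LC3, which captures unrelated fluorescence changes. For each colour, compute R = (treated/vehicle in LC3 cells)/(treated/vehicle in control cells). Then 1 − R(GFP) measures autolysosome formation, and 1 − R(mCherry) measures degradation. Positive values mean activation, and negative values mean inhibition.

This behaviour is not seen consistently across labs, so starve your line and follow both channels over time.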